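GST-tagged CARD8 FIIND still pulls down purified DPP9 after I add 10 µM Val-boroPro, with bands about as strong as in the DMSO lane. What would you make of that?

That is what I'd expect for CARD8. Val-boroPro occupies the DPP9 active site and competes with NLRP1, whose freed UPA N terminus inserts there. CARD8 binds through other surfaces without engaging the active site in that way, so its binding largely survives the inhibitor.

This doesn't conflict with Val-boroPro activating CARD8 in cells. There, DPP8/9 inhibition promotes proteasomal degradation of CARD8's N-terminal fragment, and the freed C-terminal fragment escapes restraint by DPP9. Your pulldown has no degradation step. It also can't tell the ternary complex from DPP9 bound to an intact FIIND alone, so you could lose the extra C-terminal fragment with little change in the DPP9 band.

Before calling the interaction insensitive, I'd check that the assay could show a loss. First, run GST alone with the same DPP9 input to exclude sticking to the tag or beads. Then confirm that the inhibitor works, since it cyclises to an inactive form at neutral pH. Dilute it freshly, preincubate with DPP9 for 30 minutes, and keep it at 10 µM in the washes, well above the DPP9 concentration. An aliquot of that mixture should show almost no cleavage of Gly-Pro-AMC at about 100 µM.

Saturated beads and the avidity between dimeric GST and dimeric DPP9 could also hide a modest weakening. Titrate DPP9 from about 10 nM to 1 µM, with and without inhibitor, and quantify three repeats below saturation. The most informative comparison is NLRP1 in parallel, but co-express its FIIND with DPP9 and a separately tagged free UPA starting at Ser1213, and follow that UPA. Autocleaved NLRP1 FIIND alone may release too little UPA and keep binding despite the inhibitor. This can vary between preparations, so check with FIIND alone too. If the free UPA is lost while CARD8's binding holds, you have a convincing result.

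For an actual affinity, use SPR or BLI with GST removed. If your real interest is release of the C-terminal fragment, co-express the noncleaving CARD8 S297A mutant with DPP9 and a separately tagged UPA-CARD, and follow that fragment after treating the cells. Generate it from a ubiquitin fusion so that it has its native N terminus.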